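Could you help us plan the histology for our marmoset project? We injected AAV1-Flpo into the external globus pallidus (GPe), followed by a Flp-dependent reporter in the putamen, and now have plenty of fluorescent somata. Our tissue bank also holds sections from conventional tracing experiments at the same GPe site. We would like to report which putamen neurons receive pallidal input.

Cells labeled across synapses should follow the incoming terminals, whereas cells that took up AAV1 through their own axons should follow a retrograde tracer. Both routes are open here, and projection strength cannot tell you which dominates. In rat GPe, AAV1-Flpo at 7 × 10^12 vg/mL appears to label mostly striatal recipients despite the enormous return projection. Findings vary between labs, so verify this in marmosets.

First, use your banked tissue to map VGAT-positive GPe boutons and retrogradely labeled somata. In rats, only the boutons favor matrix over striosomes. If your two patterns match, this comparison cannot help.

Next, outline striosomes with a validated marker, pair them with equal adjacent matrix areas within the reporter's spread, and calculate matrix/(matrix + striosome) per animal. Check that a constitutive reporter with the same capsid labels striosomes.

A viral fraction near the retrograde tracer's suggests backward transport. A strong shift toward the boutons justifies reporting putative GPe recipients.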